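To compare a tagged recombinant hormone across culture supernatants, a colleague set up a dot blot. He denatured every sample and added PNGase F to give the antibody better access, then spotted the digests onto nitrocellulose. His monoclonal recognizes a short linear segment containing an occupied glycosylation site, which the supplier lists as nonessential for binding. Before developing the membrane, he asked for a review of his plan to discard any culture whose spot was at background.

That rule could discard productive cultures. PNGase F leaves aspartate in place of the glycosylated asparagine, so his antibody now faces an extra negative charge within its epitope. A residue can be dispensable as a contact while a charge at that position still disrupts binding. He should be prepared for blank spots that contain plenty of hormone.

Before rejecting anything, he should spot a known positive sample untreated, after EndoH and after PNGase F, then probe duplicate membranes with the monoclonal and a tag antibody. EndoH retains the asparagine and may preserve detection. Because dots reveal nothing about size, he should also check digests of purified hormone on a stained gel, beside PNGase F alone at about 35 kDa.

If the stain and tag persist while the monoclonal signal vanishes, recognition has failed, and he should screen by the tag. If both antibodies give blanks, he should check membrane retention and sample recovery. Little evidence exists on how often antibodies fail this way, so his own control must decide.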